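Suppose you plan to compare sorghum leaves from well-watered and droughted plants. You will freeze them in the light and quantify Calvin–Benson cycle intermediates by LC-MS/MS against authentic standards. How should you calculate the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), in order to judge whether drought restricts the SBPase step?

The ratio should compare molecules passing through the cycle, but the instrument reports a total, T, regardless of turnover. In cassava and maize leaves, much of the SBP total can stay unlabelled in ¹³CO₂ while its neighbours label heavily, for unknown reasons. In sorghum, that is a risk to check.

Rapidly cycling molecules acquire newly fixed carbon. So feed ¹³CO₂ to about three leaves per treatment under growth conditions, freeze-clamp in the light at 30 and 60 minutes, and compare SBP, S7P and ribulose 1,5-bisphosphate against unlabelled controls.

Let m₀ be the fully unlabelled fraction at the plateau. If an active amount A turns over completely and the rest never labels, then m₀ ≈ (T − A)/T. The active fraction is therefore f = A/T ≈ 1 − m₀, giving:

Active ratio ≈ (SBP × f_SBP)/(S7P × f_S7P).

This correction rests on that assumption and is not established. Measure f in each treatment, since it need not cancel.

If SBP labels like its neighbours, divide the totals. If it alone lags badly, report both ratios. Without labelling data, call any SBPase restriction unvalidated.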